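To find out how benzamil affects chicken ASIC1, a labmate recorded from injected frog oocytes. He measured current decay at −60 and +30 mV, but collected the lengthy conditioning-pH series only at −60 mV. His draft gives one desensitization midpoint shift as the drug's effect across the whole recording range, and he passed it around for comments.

That single value needs checking, because decay cannot predict steady-state availability. On ASIC3, amiloride keeps slowing decay at positive voltage, yet its midpoint shift almost disappears as pore block eases. Benzamil is also a cationic blocker, although whether it behaves similarly on this channel requires testing.

He should run control and benzamil conditioning series at both potentials in matched solutions, fit them with free slopes, and compare control-minus-drug midpoints alongside fractional block. An extracellular mutant would be no shortcut, since it could erase the shift by disrupting desensitization itself.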